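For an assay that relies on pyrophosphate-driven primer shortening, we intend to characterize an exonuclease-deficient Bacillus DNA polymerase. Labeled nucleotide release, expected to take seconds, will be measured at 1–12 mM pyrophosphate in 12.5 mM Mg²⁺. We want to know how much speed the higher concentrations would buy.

Premixed magnesium pyrophosphate precipitates above approximately 5 mM, so we will withhold Mg²⁺ until time zero. With T7 polymerase at 4 °C, this keeps rates rising along one hyperbola to 12 mM, but our enzyme needs its own test. We will run 12 mM pyrophosphate with both 12.5 and 20 mM Mg²⁺ at matched ionic strength, quenching before enzyme-free copies cloud. If the reaction is too slow for that, we will stay below the solubility limit. Differing rates mean retitrating at constant free Mg²⁺, and matching rates will be used unscaled.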